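# Detecting arenavirus vector RNA with a standard single-cell kit

Standard oligo-dT 5′ single-cell sequencing detects arenavirus vector RNA in cultured human blood cells, even though this RNA has no poly(A) tail. A day after exposure, expect it in about a third of monocytes, a tenth to a third of dendritic cells, and about 1% or fewer of lymphocytes, with wide variation between donors. If you assume oligo-dT will miss it, you may dismiss usable libraries or spend time on primers you do not need. How the kit captures this RNA is unknown.

Start with the unmodified kit. It is workable for mapping which cell types carry the vector. Custom primers offer no apparent advantage in Nanopore sequencing, although they might detect more in single-cell libraries.

1. Prepare exposed and mock cultures from each donor. A multiplicity of infection of 1, with fresh medium after 5–6 hours and harvest at 24 hours, is workable.
2. If rare dendritic subsets matter, enriching antigen-presenting cells before loading is an option. Even then, expect only dozens per subset among roughly 3,000 sequenced cells.
3. Use the supplied oligo-dT primer and aim for at least 30,000 reads per cell.
4. Add the vector's four viral genes and its transgene to the host reference, because viral reads otherwise go uncounted. Align every sample to it, including mocks.
5. Call a cell positive if any vector gene is detected. For each donor and cell type, divide positive cells by total cells.
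6. Confirm that mocks are negative. Mocks cannot reveal free-floating viral RNA, so also inspect empty droplets and lymphocytes from exposed samples. If background is appreciable, try a higher threshold first.

Positive cells may be productively infected, but they may instead hold engulfed particles or an abortive infection. Negative cells may include missed infections.

If you need true infection rates, or your system differs from the one below, compare positive fractions per cell type with flow cytometry for a viral protein or reporter on a parallel aliquot. If sequencing finds far fewer positives, try deeper sequencing and then custom primers; if it finds far more, try a higher threshold.

These expectations hold for attenuated, replication-competent LCMV and Pichinde vectors in HLA-DR-enriched human peripheral blood mononuclear cells, using 10x GEM-X 5′ chemistry at the dose and time above. Check before relying on them with older chemistries, 3′ kits, shallower sequencing, unenriched cells, non-replicating vectors, in vivo samples or other viruses. Custom primers remain reasonable when signal stays poor despite independent evidence of infection.

By default, keep the standard kit, add the vector genes to your reference, and report the fraction of each cell type containing vector RNA.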